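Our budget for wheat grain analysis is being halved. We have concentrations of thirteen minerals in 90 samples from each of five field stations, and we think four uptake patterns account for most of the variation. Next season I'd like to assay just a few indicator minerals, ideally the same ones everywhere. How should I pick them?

The customary route is to run a PCA per station and accept components whose congruence reaches .95. However, each solution carries its own sampling error, so truly identical patterns often fail, however well you rotate them. You could end up maintaining five panels unnecessarily.

Find the shared patterns with one constrained model. Standardize by station and fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, giving Bᵢ s station-specific columns and C the remaining 4−s. Begin with pooled loadings for C and residual loadings for Bᵢ. Repeatedly compute the SVD Xᵢ[C, Bᵢ] = UDVᵀ, set Fᵢ = √90·UVᵀ, and regress on those scores, using every station for C and one for each Bᵢ.

Compare converged fits for s = 0 through 4. Take the smallest s after which explained variance hardly rises, because the remaining equality constraints are then nearly free. Rotate C alone and choose minerals that load strongly there and weakly on the local components.

This approach is unproven with so few stations, so verify on held-out samples that your indicators predict the dropped minerals at each one.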